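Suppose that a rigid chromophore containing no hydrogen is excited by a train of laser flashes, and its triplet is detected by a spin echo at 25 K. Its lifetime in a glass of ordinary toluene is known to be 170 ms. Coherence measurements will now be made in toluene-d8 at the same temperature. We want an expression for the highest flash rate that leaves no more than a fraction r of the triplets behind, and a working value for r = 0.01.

Treat the lifetime in the deuterated glass as a new unknown, probably longer than 170 ms. The reason follows from how triplets disappear.

Independent decay routes multiply their survival probabilities, so their rates add:

N(t)/N(0) = exp[−(k_intrinsic + k_matrix)t] = exp(−t/τ).

The absence of hydrogen in the chromophore does not eliminate k_matrix. Solvent C–H vibrations may accept electronic energy more readily than C–D vibrations, although that explanation is unproven here. If deuteration removes a rate Δk, then

τ_D = τ_H/(1 − Δk τ_H).

The product Δk τ_H decides whether this matters. With Δk of order 1 s⁻¹, a 10 ms lifetime moves by about 1%, whereas ours could move by tens of percent.

Next, choose a provisional value. For a system like this, multiply τ_H by 1.3 to 1.4, giving about 220 to 240 ms. The evidence for that factor is narrow, so it serves only as a starting point.

Flashes are separated by 1/f. Requiring exp[−1/(fτ)] ≤ r gives

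f ≤ 1/[τ ln(1/r)].

The upper estimate permits 0.9 Hz. The old lifetime would have permitted nearly 1.3 Hz, which could leave about four times the intended fraction.

Now measure τ_D. At a cautious rate such as 0.5 Hz, record echo intensity against delay for at least five expected lifetimes, here 1.2 s. The echo reflects both polarization and population, so fit the early polarization loss separately from the slow, thermalized absorptive signal. The latter yields τ_D provided spin–lattice relaxation is much faster than triplet decay.

Insert that value into the inequality and reset f. Halve the rate once to confirm that the signal per shot and fitted lifetime stay the same.

Finally, report the lifetime with its matrix and isotopic composition. To attribute a change to deuteration, evaluate Δk = 1/τ_H − 1/τ_D using identically prepared samples, since oxygen content and glass quality can also affect decay.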